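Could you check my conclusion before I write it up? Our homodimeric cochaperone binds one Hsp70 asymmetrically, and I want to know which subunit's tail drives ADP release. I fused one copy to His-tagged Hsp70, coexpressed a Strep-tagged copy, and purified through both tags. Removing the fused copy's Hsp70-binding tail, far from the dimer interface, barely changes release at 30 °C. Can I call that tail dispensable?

Not yet. That tail's grip on Hsp70 may hold the assembly together. Without it, the Strep-tagged copy could leave after purification and form wild-type dimers, which may stimulate release in trans and hide the defect.

Run every construct, including the opposite tail deletion, through size exclusion with multiangle light scattering in assay buffer at 30 °C. Call the tail dispensable only if your mutant remains one species of the expected mass. If free dimers or larger assemblies appear, report its rate as a mixture's and assign roles from intact constructs.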